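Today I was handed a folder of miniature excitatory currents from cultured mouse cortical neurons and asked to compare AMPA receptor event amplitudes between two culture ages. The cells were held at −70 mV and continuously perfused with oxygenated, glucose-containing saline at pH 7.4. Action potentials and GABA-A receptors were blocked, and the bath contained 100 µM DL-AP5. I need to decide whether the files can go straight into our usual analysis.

I pause at the DL-AP5, because its L-isomer potentiates the acid-sensing channel ASIC1a at roughly pH 6.6 to 7.2. In that range I would want pure D-AP5, plus an ASIC control for any injury assay. These cells stayed at pH 7.4, however, where the direct effect is negligible, and they were never deprived of oxygen or glucose. The racemate is a suitable NMDA receptor blocker here. I will apply our normal recording quality criteria, detect events with one threshold, average amplitudes within each cell, and compare the two ages.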